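When a size-exclusion column and a crystal structure both indicate four subunits, it seems safe to consider the matter closed. Yet a compact or dissociating assembly of six can elute at the same volume. Several properties govern how a molecule travels, so arriving as predicted does not establish what it is.

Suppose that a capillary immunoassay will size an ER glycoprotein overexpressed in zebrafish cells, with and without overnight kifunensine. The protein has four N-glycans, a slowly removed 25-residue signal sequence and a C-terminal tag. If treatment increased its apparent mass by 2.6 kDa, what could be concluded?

The capillary, like the column, reduces a molecule to one position that different structures may occupy. Sixteen retained mannoses weigh 2.6 kDa, a fit as inviting as the four-subunit crystal. But 25 amino acids weigh nearly the same, so a change in the polypeptide could be misreported as a complete block of trimming.

Conclude only that migration slowed. Overexpressed EDEM1 keeps a shift after prolonged kifunensine even once deglycosylated, conceivably through delayed signal cleavage, and this protein may do likewise. Digest denatured control and treated samples to completion with PNGase F, and run them alongside undigested portions. Coinciding digested peaks would implicate N-glycans. If they stay apart, report that mannose alone is insufficient, and offer signal retention as a hypothesis.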